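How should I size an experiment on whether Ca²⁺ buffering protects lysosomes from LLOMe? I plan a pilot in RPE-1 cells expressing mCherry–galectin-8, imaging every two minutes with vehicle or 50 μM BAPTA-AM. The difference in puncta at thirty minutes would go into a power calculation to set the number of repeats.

That calculation assumes that your treatment leaves detection unchanged. If it doesn't, the effect size includes an artefact that repeats will only reproduce. Electrophysiologists meet this when sucrose, applied to release a neuron's vesicles, also degrades the connection used to record the release. Your connection is reporter recruitment, and losing it would suggest strong protection needing very few repeats.

Galectin-8 can require local Ca²⁺ signals to reach damaged macrophage phagosomes, where BAPTA-AM hides continuing injury from it. That is unconfirmed for your setup, so fix the pilot cells and immunostain galectin-3, which tolerates chelation there, although it favours extensive damage. If only galectin-8 drops, suspect recruitment. Base your sample size on injured-minus-uninjured galectin-3 counts, paired across independent experiments, and analyse galectin-8 as a separate response.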